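Inducible gene deletion is meant to show how an animal manages without a protein. Yet when the transporter LAT4 is deleted in mouse kidney, long-lived cells keep their existing supply for weeks. An early test examines a partly working system and risks making the transporter look unimportant.

A repressor is meant to silence a gene. In engineered *E. coli*, however, T7 promoters keep working a little even under saturating repressor, and more polymerase brings more leak. In both cases, a reduction gets recorded as an absence.

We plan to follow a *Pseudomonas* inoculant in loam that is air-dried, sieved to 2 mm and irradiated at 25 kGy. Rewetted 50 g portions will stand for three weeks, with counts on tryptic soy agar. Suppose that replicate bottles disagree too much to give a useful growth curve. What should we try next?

This plan also trusts a treatment to leave nothing behind. Whatever escapes such a treatment enters the measurement, especially if conditions enlarge it.

| Case | Treatment | Remainder | Why it matters |
|---|---|---|---|
| Kidney | Deletion | Old protein | It lasts for weeks |
| Promoter | Repression | Leak | Polymerase boosts it |
| Soil | Irradiation | Surviving cells | They can multiply |

Survivors feeding on dead biomass could inflate each bottle's count differently, and more replicates would only average the inflation. Unlike old protein, they may increase with time, so waiting is no cure.

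Nor is a larger dose a guarantee. *Deinococcus* can survive 25 kGy followed by 42 kGy in dried soil, though how commonly is unknown. Next, rewet and incubate uninoculated soil, plate it at intervals, and keep the plates for at least a week. If anything grows, autoclave all bottles of moist soil, starting with 20 minutes at 123°C, and retest. In the repeat experiment, credit counts to *Pseudomonas* once uninoculated bottles stay blank through week three and strain-specific PCR confirms each colony type.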